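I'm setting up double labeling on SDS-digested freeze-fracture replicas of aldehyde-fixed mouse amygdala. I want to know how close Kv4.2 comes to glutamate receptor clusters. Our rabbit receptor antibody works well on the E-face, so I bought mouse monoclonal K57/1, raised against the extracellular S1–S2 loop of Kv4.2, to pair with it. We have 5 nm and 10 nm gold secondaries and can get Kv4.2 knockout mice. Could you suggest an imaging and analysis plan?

Most people would photograph E-faces and measure distances between the two gold sizes. That could miss essentially all your Kv4.2 signal. Despite its extracellular immunogen, K57/1 labels the protoplasmic face (P-face) in aldehyde-fixed rodent amygdala, as an antibody against the intracellular C-terminus does. Expect your two labels on opposite halves of the split membrane.

1. Before collecting distances, label pilot replicas with K57/1 and score gold on both faces of somata, dendrites and spines. This matters most, because the face you observe decides the design.
2. Label parallel replicas with a C-terminal Kv4.2 antibody. Compare both face and distribution, expecting extrasynaptic P-face labeling from each.
3. Confirm the side in sections, which have different weaknesses. Fix with 4% formaldehyde, 0.05% glutaraldehyde and picric acid, cryoprotect in sucrose, and freeze-thaw to permeabilize. Score immunogold on both sides of cleanly cut membranes, or check that peroxidase product lies inside dendrites.
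4. Process knockout tissue identically, ideally with an independent marker for the cells of interest. Accept the P-face gold if it disappears in the knockout and matches the C-terminal pattern.
5. If channel and receptor labels do occupy opposite faces, prepare matched complementary replicas. Recover both halves of the fracture, find the same dendrite in each, mirror one image and align the pair by membrane landmarks. Then measure from P-face channel particles to the receptor clusters mapped from the E-face.
6. In your summary drawing, give the predicted epitope and the observed gold separate symbols.

The evidence for this reversal is qualitative and limited to K57/1, which is why the pilot is worth doing. Its cause is unknown. A blank knockout will show that the gold depends on Kv4.2, but it will not identify the bound epitope or justify redrawing the channel's native topology.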